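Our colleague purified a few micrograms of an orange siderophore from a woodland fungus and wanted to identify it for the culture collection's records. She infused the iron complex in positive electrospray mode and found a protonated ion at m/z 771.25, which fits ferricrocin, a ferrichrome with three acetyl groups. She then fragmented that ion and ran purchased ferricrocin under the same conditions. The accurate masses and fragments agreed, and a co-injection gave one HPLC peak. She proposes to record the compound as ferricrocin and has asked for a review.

Her identification is sound, and she can record it as proposed.

Fragmenting an iron complex does fall short when a ferrichrome carries anhydromevalonyl groups and their double-bond geometry is in question. The cis and trans complexes have the same mass and give similar spectra. In that case, one removes the iron and fragments the protonated ligand, looking for loss of internal hydroxyornithine (130.074 Da) from the trans form or successive acyl losses (112.052 Da each) from the cis form.

The acyl groups here are acetyl groups. They have no carbon-carbon double bond, so there is no cis or trans side chain for the spectrum to miss. The measured mass also excludes the anhydromevalonyl isomers ferrirubin and ferrirhodin, whose protonated complexes appear near m/z 1011.38. Removing the iron would use up scarce material with no geometry to determine.

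Direct comparison with an authentic standard is therefore the right approach. She should file both spectra and the co-injection trace, and state that ferricrocin was identified by accurate mass, MS/MS and coelution.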